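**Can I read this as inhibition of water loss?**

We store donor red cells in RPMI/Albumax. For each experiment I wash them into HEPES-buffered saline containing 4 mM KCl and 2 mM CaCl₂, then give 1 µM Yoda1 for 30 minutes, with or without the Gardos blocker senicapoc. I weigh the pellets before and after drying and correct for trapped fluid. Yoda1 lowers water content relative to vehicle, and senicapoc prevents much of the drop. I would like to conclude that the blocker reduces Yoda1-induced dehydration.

**Best answer**

Pellet water falls when cells lose more potassium than they gain sodium, with chloride and water following. Yoda1 starts this by letting calcium in through PIEZO1, which opens Gardos channels. How soon the balance registers a difference depends on the solution surrounding the cells during treatment.

When that solution is RPMI/Albumax, expect a wait of about 6 hours at this dose, probably owing to its low calcium. A half-hour experiment would then offer no measurable dehydration to block. Your cells, however, are washed out of RPMI and meet the drug in saline with 2 mM calcium, where 30 minutes is enough. Your endpoint is suitable and your reading is sound.

Analyse it as you normally would. Calculate (wet mass − dry mass)/dry mass with your trapped-fluid correction. For each donor, subtract vehicle from Yoda1, and subtract senicapoc alone from the combination, keeping DMSO equal throughout. Compare those two differences in a paired analysis, and report the reduction with its confidence interval, stating the buffer and exposure time.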